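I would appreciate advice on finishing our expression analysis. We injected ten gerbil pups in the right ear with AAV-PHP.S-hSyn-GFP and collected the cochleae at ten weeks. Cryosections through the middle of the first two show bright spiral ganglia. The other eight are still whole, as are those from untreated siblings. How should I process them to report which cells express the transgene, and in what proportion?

Images like yours arise when a thin blade path crosses a spiral: it passes through many clustered neurons but only a few inner hair cells per turn. The ganglion therefore dominates even if the hair cell row is extensively labelled. That is quite possible here, because hSyn can be active in most inner hair cells after neonatal PHP.S delivery.

Change the orientation for the remaining ears. Once they are decalcified, take 220 µm vibratome sections perpendicular to the modiolus, choosing one per turn that holds a hair cell row and its neurons. Apply antibodies against GFP, parvalbumin and calretinin for three days at 4°C, and secondaries for two. Clear, then image 30 µm stacks at 40×.

Tally neurons per ganglion volume and hair cells per 100 µm, accepting hair cells as positive when GFP lies more than two standard deviations above average non-neural background. Give the labelled fraction for each type. Also divide total and labelled densities by the siblings' densities to expose cell loss. Supporting data are limited, so let your counts settle the proportions.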